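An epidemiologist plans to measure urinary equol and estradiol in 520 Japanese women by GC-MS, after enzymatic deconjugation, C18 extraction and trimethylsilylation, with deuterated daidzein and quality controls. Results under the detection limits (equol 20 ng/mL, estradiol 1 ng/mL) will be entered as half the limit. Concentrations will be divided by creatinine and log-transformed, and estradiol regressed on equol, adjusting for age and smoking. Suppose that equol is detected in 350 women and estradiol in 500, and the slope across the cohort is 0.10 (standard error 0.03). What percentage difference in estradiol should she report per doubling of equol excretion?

Let's start with what the instrument sees, which is ions from silylated compounds at particular retention times. Could equol, often far more abundant, masquerade as estradiol? Their derivatives have different molecular ions, 386 and 416, and can be separated on the column, so with ordinary identity checks we have little reason to expect cross-talk.

Now let's imagine there is no biological relationship. Would we still get a slope? Both results are divided by the same creatinine, so a woman who excretes little creatinine looks high on both. They also share an extraction and an internal standard. The false slope would be roughly the variance of that shared log error divided by the variance of log equol. With a third of the women below 20 ng/mL and producers commonly in the hundreds or thousands, we might roughly put the standard deviation of natural-log equol at 2, a variance of 4. Shared variation of 25 to 30% then gives a slope of about 0.02. To manufacture 0.10, we would need nearly twofold shared scatter, beyond the urine dilution that creatinine properly removes. Slight inflation is plausible, but the whole effect is unlikely to arise this way.

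Next we have the 170 equol nondetects, whose differences after substitution reflect only creatinine. They are still truly low, and their contrast with producers carries real information. If their typical value were 5 rather than 10 ng/mL, that gap would widen and the slope would shrink by roughly a sixth, which is within its standard error. The 20 estradiol nondetects matter less.

So we can convert the slope directly. With the same log base on both sides, doubling equol multiplies estradiol by 2^0.10, or 1.072. She should report about 7.2% higher creatinine-adjusted urinary estradiol per doubling of equol, with a 95% confidence interval of about 2.9% to 11.6%, as an association adjusted for age and smoking.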